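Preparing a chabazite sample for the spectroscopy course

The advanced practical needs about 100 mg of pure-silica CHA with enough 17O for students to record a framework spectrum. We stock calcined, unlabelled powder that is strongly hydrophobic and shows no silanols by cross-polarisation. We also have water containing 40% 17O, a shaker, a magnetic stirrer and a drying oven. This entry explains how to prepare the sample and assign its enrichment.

Heating under pressure is unnecessary. Despite its hydrophobicity, this framework exchanges oxygen with liquid water at room temperature.

1. Stir the powder in excess enriched water for seven days. Expect an exchanged fraction, f, approaching half. Longer treatment may add little, because uptake can level off.
2. Shake instead if low defect content matters. Expect about half as much exchange, with fewer new silanols.
3. Predict the enrichment from x = x0 + f(xw − x0), where x0 is the starting fraction and xw that of the water. Stirring should give roughly 15–20%, but the evidence is limited and batches need measuring.
4. Dry at 80 °C, because enriched liquid swamps the spectrum.
5. Compare mass-normalised, short-flip-angle 17O MAS intensity with a known standard, allowing several percentage points of uncertainty. Confirm framework labelling by triple-quantum MAS, which excludes mobile water.
6. Use diffraction and 29Si NMR only to assess damage, since they may barely change during extensive exchange.
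7. Store the product dry and never wash it with ordinary water, because the same process removes label.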